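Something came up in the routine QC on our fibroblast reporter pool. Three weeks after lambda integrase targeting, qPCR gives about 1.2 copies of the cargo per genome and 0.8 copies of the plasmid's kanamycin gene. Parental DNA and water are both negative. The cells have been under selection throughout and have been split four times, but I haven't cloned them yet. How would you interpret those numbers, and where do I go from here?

Most likely, much of your cargo has integrated with the backbone attached, about two-thirds of copies at face value. If your donor has a single att site, that's expected, because the whole circle integrates, and 0.8 versus 1.2 could just be assay bias. If the backbone was meant to be excised, suspect unresolved donor at the target first, then random integration. With a donor carrying both attB and attL, the enhanced integrase IntC3 tends to join an attP pad to attL and insert the whole plasmid, though other setups may differ. Leftover free plasmid is less likely by now, though it can persist in slow-growing fibroblasts.

These are pool averages, so they don't establish one correct copy per cell. I'd freeze some cells, then do the following:

- Draw the insertion through each att site in your donor. Run both genome-to-cargo junction PCRs, plus genome-to-backbone reactions on each side, and sequence the products. A backbone junction places it at the target.
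- Calibrate both qPCR assays against the same linearized donor diluted in parental DNA, or use ddPCR. Check that "per genome" means diploid genome.
- Repeat after three more passages. Falling kanamycin signal suggests free plasmid, while a steady signal suggests integration.

If the junctions are right and backbone is acceptable, carry on, watching for silencing. Otherwise, start cloning now and, provided the pool shows backbone-free junctions, screen 30 to 50 clones for both junctions, one cargo copy and no kanamycin gene. Conditioned medium helps fibroblasts clone. With a single-att donor, or if no clean junctions or clones appear, retarget with a minicircle or a backbone you can excise with Cre or Flp.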